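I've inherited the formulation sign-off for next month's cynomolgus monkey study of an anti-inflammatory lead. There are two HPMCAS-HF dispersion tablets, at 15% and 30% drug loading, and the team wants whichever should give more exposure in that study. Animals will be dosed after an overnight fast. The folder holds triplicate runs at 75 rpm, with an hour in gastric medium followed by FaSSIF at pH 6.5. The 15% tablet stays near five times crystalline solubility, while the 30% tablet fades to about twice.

Is anything missing here? With this polymer I think first of meals. A fed monkey's intestine can sit at pH 5.0–5.5, where HF grade hardly dissolves, and food can keep a tablet wet in the stomach for hours. The drug may then crystallize in place, even though standard fed medium at pH 5.8 showed good release. For dosing with food, I'd want curves spanning 5.0 to 6.0.

These animals are dosed fasted, though, so the meal that creates those conditions is absent. Gastric medium followed by FaSSIF is the appropriate model, and I already have it. The stirring was gentle enough to reveal gelling, and any damage from the hour in acid is already reflected in the curves. Acidified fed media wouldn't inform this choice.

I'll do the ordinary comparison: confirm equal drug doses per vessel, integrate concentration over the intestinal stage, and check that the gap exceeds the replicate scatter. Provided it does, I'll sign off on the 15% tablet for this fasted study.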